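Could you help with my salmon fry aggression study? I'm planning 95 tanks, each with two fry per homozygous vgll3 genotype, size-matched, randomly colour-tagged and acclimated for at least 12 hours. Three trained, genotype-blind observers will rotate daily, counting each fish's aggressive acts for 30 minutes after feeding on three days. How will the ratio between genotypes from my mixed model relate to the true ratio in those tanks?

The comparison is made within tanks, with both genotypes sharing the same water, feeding, observation period and observer. That structure determines which errors can reach the ratio.

The most obvious concern is that observers differ in how much aggression they record. Suppose the true counts are 12 and 8 acts, a ratio of 1.5. An observer who records only three quarters of acts gets 9 and 6, which is still 1.5. A general difference in strictness therefore cancels. To create a genotype effect, an observer would have to miss or overcount one genotype preferentially, and a spurious 20% difference would require roughly that much differential detection across the whole dataset. Blinding, size matching and random tag colours leave little route for this, and rotation dilutes any one person's habits. A conspicuous colour might attract attention, but across 95 tanks it should fall about equally on both genotypes.

A second concern is attributing an act to the wrong fish during a fast chase, which would pull the ratio towards one. If 5% of acts were credited to the opposite genotype, the counts above would become 11.8 and 8.2, giving about 1.44. Erasing most of the difference would take frequent confusion, which is unlikely for trained observers watching four colour-tagged fish.

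The ratio from the model should therefore be an approximately unbiased estimate of the true ratio of post-feeding aggression in those tanks, differing mainly through sampling error. A negative binomial model with a log link, fixed effects for genotype, observer and day, and random effects for tank, fish and observation session suits the design and accommodates dominant individuals. The exponentiated genotype coefficient, with its confidence interval, is the ratio to report.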